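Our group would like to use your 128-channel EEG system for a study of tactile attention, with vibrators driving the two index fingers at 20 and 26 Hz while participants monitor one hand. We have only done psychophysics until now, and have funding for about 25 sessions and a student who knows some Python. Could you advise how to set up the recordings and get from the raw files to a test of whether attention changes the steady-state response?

I'd use three sessions for piloting and 22 for the study, analysed in MNE-Python.

1. Vibrate both fingers for four seconds per trial with fixed starting phase and an onset trigger. Run 80 trials per cued hand, with occasional difficult targets, counterbalancing frequencies across hands.
2. Record at 1000 Hz with masking noise. Pilot with the vibrators running but not touching the skin, since any peaks then indicate artefact needing shielding or distance.
3. Filter at 1 to 40 Hz, interpolate bad channels, average-reference and remove blinks with ICA.
4. Average target-free trials by condition, Fourier transform seconds one to four, and extract each frequency's amplitude at contralateral frontocentral electrodes, chosen with conditions pooled.
5. Compare attended with ignored log amplitudes, averaged across frequencies, using a paired t-test.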